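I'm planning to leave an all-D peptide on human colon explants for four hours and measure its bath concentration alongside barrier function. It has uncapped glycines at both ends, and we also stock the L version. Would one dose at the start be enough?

Check its survival first. On ischemia-injured pig jejunum ex vivo, all-D larazotide loses end glycines, lasts merely about twice as long as L, and leaves a different main fragment. Results vary among labs, and human tissue remains an open question.

Incubate both versions at equal concentration, with and without matched explants. At 0, 30, 60, 120 and 240 minutes, measure parents and products shortened at either or both ends by LC-MS. If little disappears, dose once. If shortened products replace the parent, schedule around its measured half-life and compare doses instead of just increasing yours.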